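How much of a preserved specimen's structure was put there by the preserving? Muscle set in the resin Technovit 9100 still scatters X-rays like an orderly array of filaments, but the array is tighter than in fresh tissue. Meanwhile the signal from collagen, seemingly the sturdier component, can vanish. Nobody knows why it does.

Processing, then, can yield a convincing pattern that differs from the living one, and intuition is a poor guide to what will change.

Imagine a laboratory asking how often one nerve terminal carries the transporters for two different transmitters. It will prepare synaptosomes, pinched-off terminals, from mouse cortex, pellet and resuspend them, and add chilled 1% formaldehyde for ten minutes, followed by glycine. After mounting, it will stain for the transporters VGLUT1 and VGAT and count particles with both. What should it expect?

As with the muscle, the only view of the original comes through a chemical preparation. There the filaments draw closer, while here separate terminals can become attached. An excitatory terminal stuck to an inhibitory one looks like the very thing being sought, so the laboratory should expect an overcount, of unknown size.

The mechanisms differ, and so do the cures. Formaldehyde alone leaves muscle spacings nearly native, but it clumps suspended synaptosomes even in a short, cold, quenched treatment, probably because some crosslinking continues afterwards.

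A better choice is the crosslinker EGS, which by qualitative inspection adds no clumps. Ten minutes at 2–2.5 mM in phosphate-buffered saline is followed by thirty in cold 50 mM glycine. Being negatively charged, the terminals then cling to positively charged glass without centrifugation. They also aggregate without any fixative, so spins and pauses should be few. And because the two transporters are themselves under investigation, the control must be independent of them: dye two aliquots differently, mix them before processing, and count the particles showing both dyes.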